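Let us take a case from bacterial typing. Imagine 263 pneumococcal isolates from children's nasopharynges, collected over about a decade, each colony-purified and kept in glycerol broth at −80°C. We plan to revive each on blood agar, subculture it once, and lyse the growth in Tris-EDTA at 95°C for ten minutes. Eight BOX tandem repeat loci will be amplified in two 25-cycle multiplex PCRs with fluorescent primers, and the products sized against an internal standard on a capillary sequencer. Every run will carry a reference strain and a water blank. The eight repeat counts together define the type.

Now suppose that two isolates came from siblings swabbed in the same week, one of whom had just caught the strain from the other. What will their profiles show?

It helps to follow the bacterium from one child to the tube. It passes to the sibling in a small inoculum, divides for some days, and is swabbed and grown as a single colony. At −80°C it stops replicating, so years in storage give it essentially no opportunity to change repeat number. On revival and subculture it divides again, and older cells begin to autolyse. Heating then kills it and inactivates its enzymes. Neither autolysis nor ten minutes at 95°C rewrites the repeat counts, and ample template survives for these short products.

The main question is whether repeats could be gained or lost during that growth. Purification, revival and one subculture amount to roughly 60 to 100 generations. BOX repeat units are about 45 base pairs long and much less prone to slippage than short microsatellites. Even at a generous rough rate of one change per 100,000 divisions per locus, eight loci give under a 1% chance of a change along a lineage. A variant would also have to found the picked colony or take over the culture, because PCR reports the majority allele. Rates would need to be tens of times higher to make mismatches common. The brief time in the second child likewise leaves little opportunity for mutation or recombination at these loci.

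Either child could also carry several strains, so that a single colony misses the shared one. That matters when interpreting an unexpected mismatch, but most carriage is dominated by one strain, and your premise is that these isolates represent the transmitted one.

The two profiles should be identical at all eight loci, giving the same type. Capillary sizing error is far smaller than one repeat unit, so it should not split them. A single-locus difference would be an uncommon exception, and the match will support transmission without showing its direction.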